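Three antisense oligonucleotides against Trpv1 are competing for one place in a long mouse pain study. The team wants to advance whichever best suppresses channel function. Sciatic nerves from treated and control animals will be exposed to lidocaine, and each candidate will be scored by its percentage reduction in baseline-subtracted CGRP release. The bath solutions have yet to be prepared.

Write control release as C + B, where C requires the channels and B bypasses them. If treatment removes a fraction f of C and leaves B unchanged, the score is 100 × fC/(C + B). It approximates 100f only when B is negligible.

That holds at 10 mM lidocaine, where losing TRPV1 alone removes over 90% of release. At 30 mM, total control release shrinks while B grows, partly through internal calcium stores. Even knockouts then resemble controls, so noise could pick the winner.

Therefore stimulate each nerve once with 10 mM for five minutes, and rank by 100 × (1 − treated/control).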